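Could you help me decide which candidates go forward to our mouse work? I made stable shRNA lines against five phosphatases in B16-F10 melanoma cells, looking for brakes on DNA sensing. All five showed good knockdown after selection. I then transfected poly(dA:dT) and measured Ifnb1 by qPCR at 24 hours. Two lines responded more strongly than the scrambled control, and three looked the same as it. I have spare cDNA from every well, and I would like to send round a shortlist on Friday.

Most people would rank by Ifnb1 and drop those three. However, stimulation can restore a silenced transcript within a day, even while controls hold steady, so you might discard a real brake.

First, measure each phosphatase in your spare cDNA. With ΔCq as target minus reference, calculate the fraction remaining, 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated wells. Wherever stimulation pushes it toward 1, list that candidate as unresolved and retest it by CRISPR knockout. Evidence for such rebound is limited, so let your own samples decide.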